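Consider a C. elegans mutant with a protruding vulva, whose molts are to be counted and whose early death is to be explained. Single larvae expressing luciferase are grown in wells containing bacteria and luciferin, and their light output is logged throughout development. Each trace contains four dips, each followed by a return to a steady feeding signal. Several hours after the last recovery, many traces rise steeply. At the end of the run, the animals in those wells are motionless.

The interpretation of a steep rise depends on its position in the trace. When it appears where a dip should have been, it can mark a molt in which the pharyngeal cuticle was not shed, and the heads of animals from the wells must be examined. In this example, all four dips are complete and feeding resumes for hours before the rise. No molt is missing, and the ordinary reading of vulval bursting is appropriate.

Score the traces in the usual way. Number the dips in order within each animal, take the fall and recovery of the signal as the boundaries of each molt, and record four completed molts. Enter the onset of the late rise as the estimated time of bursting. Tissue extruded through the vulva confirms the rupture. Report the fraction of animals affected together with the culture conditions.

For an animal that bursts, four molts is a minimum, since death hides any that would have followed. If additional molts are of interest, block vulva formation with cdk-1 RNAi and record these animals alongside an empty-vector control.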